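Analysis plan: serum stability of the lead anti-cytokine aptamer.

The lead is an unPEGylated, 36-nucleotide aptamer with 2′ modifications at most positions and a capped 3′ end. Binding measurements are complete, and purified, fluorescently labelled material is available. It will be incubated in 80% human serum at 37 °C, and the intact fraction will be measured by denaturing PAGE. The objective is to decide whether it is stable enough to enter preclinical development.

Conventionally, a lead must exceed a 24-hour half-life in one serum. Because degradation rates can vary more than tenfold among human sera, that criterion could accept or reject even an approved drug's oligonucleotide.

We will therefore test four independent, non-heat-inactivated sera separately, with PEG-free pegaptanib oligonucleotide run in parallel. Sampling will cover 0, 5, 15 and 30 minutes, then intervals through 24 hours. Our provisional criterion is a half-life at least equal to the comparator's in the most reactive serum, together with adequate survival for the intended use in the remainder.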